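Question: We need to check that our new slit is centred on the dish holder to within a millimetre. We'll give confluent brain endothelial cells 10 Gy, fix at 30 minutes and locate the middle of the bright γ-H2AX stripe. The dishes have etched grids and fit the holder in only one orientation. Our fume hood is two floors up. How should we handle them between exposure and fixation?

Best answer: Losing track of orientation is the common worry, but your keyed, gridded dishes prevent that.

Taking them upstairs would swirl the medium while cells are exchanging signals. This can reduce damage in unirradiated neighbours, probably because the messengers they pass along get diluted, and it may well happen in yours.

However, you only want the position of the directly hit cells. At 10 Gy their DNA is heavily broken by the beam itself, and they stay attached where they were. A change in the faint bystander staining on either side won't shift that stripe.

Just carry them up in a warm box, fix at 30 minutes, and measure the stripe's midpoint against the grid.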